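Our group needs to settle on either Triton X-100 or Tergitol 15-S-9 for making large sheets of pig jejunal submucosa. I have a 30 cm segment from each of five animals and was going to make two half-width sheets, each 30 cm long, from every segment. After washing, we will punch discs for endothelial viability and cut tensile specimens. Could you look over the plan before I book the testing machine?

Splitting lengthwise is the usual way to pair samples, but it can put the tissue's smooth region in one detergent and its wrinkled region in the other. Endothelium can fare so much worse on wrinkled tissue that the better detergent appears inferior, while routine composition checks look the same.

Cut across the gut instead, making two full-width sheets of 15 cm that each contain both textures. Toss a coin to assign detergents within each animal. Photograph and mark the regions after serosa removal, and take thickness and native DNA measurements from each.

After washing, punch smooth and wrinkled discs separately and culture them through day 7. Cut longitudinal and circumferential tensile specimens from each region too, since stiffening may be confined to one.

Subtract Triton from Tergitol within each animal and region, and report means and confidence intervals across the five animals. Keep regions separate unless their differences agree. Confirm the ranking against cell spreading. The regional effect rests on limited evidence, so also compare the two textures within each sheet.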